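A platelet on coated glass can lose about half its pulling force and keep its usual outline. I've been reading that mild inhibition of the motor protein myosin barely alters cell shape, probably because little motor activity is needed to build a normal-looking skeleton. Seeing the defect takes force measurements or much finer imaging.

What I take from this is that an outcome needing only a small share of some activity says little about the rest.

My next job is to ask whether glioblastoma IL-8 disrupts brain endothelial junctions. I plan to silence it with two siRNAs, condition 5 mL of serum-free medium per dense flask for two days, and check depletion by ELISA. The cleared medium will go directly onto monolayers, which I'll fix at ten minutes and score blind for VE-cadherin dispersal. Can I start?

Here too I'd be judging a partial loss by an appearance that may need very little activity. IL-8 stands where myosin did, the siRNA is the mild inhibitor, and the junction score is the platelet's outline. This medium can be so potent that a good knockdown changes nothing at full strength, probably because surviving IL-8 and factors such as VEGF still saturate the cells. I'd see equally ragged junctions and wrongly clear IL-8.

The platelet problem calls for a different measurement, whereas I can keep mine and turn down the input. So I won't start until I've scored control medium neat and at 1:5, 1:20, 1:50 and 1:100, continuing until dispersal declines. Around 1:20 is a reasonable first choice for these cells, but junction scoring needs its own curve. I'll settle on a dilution giving clear but submaximal dispersal, then use it for both control and knockdown media in every replicate.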